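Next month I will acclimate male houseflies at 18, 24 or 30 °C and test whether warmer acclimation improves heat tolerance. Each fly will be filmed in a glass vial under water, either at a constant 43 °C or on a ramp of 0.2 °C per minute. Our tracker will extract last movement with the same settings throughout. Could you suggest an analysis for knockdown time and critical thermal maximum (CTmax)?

Build it around two separate comparisons with manual scoring. For houseflies tested this way, tracked knockdown comes up to roughly half an hour early under constant heat, whereas the same noise threshold gives a high CTmax on ramps. Why remains unresolved, but one shared correction would worsen one result.

After filtering noise, hand-score some videos from all six combinations of acclimation and assay to learn how your own rig behaves. Within each assay, calculate tracker minus manual values, and test for a method effect and a method-by-acclimation interaction.

Plot ramp activity against temperature and replay any endpoint well past the collapse. At your rate, ten extra minutes adds 2 °C. Also score the last midline crossing, reporting how many flies never cross. It picks up acclimation effects that last movement misses, although the evidence is modest. Verify it by eye, with both methods following the body centre.

Keep automated values that agree with yours. Report a consistent offset and confine comparisons to that assay. If the offset changes with acclimation, score that assay manually.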